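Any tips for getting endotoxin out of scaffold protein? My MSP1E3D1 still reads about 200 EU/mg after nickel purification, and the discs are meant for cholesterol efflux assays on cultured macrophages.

Washing with detergent on the nickel column is my first choice, because MSP binds LPS tightly.

1. Rebind the tagged protein and wash at 4 °C with 50 column volumes of buffered saline containing 0.1% Triton X-114.
2. Follow with 20 volumes containing 50 mM cholate, then 20 without detergent, since residues distort efflux.
3. Elute and dialyse using endotoxin-free buffers and plastics.
4. Retest with a spike recovery control, as MSP and lipid can mask LPS.

Aim below 1 EU/mg, which contributes under 0.05 EU/mL at 50 µg/mL. If it stays high, try two or three rounds of 1% Triton X-114 phase separation, accepting some protein loss, or express in ClearColi.

Clean the scaffold before assembly, then check the finished discs for TNF induction in your macrophages.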